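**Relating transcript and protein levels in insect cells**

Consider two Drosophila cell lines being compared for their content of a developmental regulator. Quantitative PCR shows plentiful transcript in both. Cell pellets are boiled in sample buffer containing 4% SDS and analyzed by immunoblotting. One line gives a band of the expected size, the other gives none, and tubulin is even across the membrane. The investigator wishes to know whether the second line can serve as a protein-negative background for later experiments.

A blot reports only the protein that was extracted, and even 4% SDS may recover a target incompletely. Even tubulin bands establish comparable loading, but say nothing about the regulator's recovery. Added salt can expose a missing band and intensify an existing one, turning "absent versus present" into "low versus high."

Extraction should therefore be tested first. Wash each line twice in cold PBS and divide it into equal pellets. Lyse one in ordinary sample buffer and the other in the same buffer containing 300 mM NaCl, using about 50 µL per million cells. KCl is unsuitable because it precipitates SDS. Sonicate and heat identically, run equal cell equivalents together, and normalize whole, unsaturated bands to tubulin.

If salt reproducibly improves the signal, adopt it throughout and verify the band by RNA interference. A specific band disqualifies the line as a negative background. If nothing changes, retain the original buffer and report the protein as undetectable under those conditions. Support for this approach is qualitative and limited to one protein, RGC-32, so each new target needs its own comparison.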